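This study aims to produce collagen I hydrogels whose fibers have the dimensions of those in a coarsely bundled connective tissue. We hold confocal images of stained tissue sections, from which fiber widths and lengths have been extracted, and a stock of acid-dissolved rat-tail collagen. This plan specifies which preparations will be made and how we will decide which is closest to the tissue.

Make the primary candidate by gelling collagen at 37 °C with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, about 200 mg/mL final. This crowding should build long, thick bundles that the customary 4 °C gelation is unlikely to equal. Include 35 and 1000 kDa PEG at that same occupancy, expecting progressively smaller fibers, perhaps owing to viscosity, and PEG-free gels, expecting the finest. Because these expectations rest on narrow evidence, wash and image every preparation, apply identical ridge detection to gels and tissue, and select on both width and length.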